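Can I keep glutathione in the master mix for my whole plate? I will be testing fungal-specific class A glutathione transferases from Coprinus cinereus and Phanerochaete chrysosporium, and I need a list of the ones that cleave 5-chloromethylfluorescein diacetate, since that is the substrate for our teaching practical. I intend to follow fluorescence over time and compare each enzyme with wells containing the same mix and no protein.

Yes, keep it in. The known problem concerns 4-methylumbelliferyl acetate, which these enzymes slowly cleave without glutathione. Adding glutathione leaves some isoforms undetectable with that substrate, so it requires scoring both with and without.

Your question is specifically about 5-chloromethylfluorescein diacetate. Assays containing glutathione detect the isoforms that cleave it, and some of them need glutathione to do so. Your list will describe that substrate, rather than esterase activity in general, which is all your practical requires. Use the single mix, and select the enzymes whose initial rates clearly exceed the protein-free blank.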